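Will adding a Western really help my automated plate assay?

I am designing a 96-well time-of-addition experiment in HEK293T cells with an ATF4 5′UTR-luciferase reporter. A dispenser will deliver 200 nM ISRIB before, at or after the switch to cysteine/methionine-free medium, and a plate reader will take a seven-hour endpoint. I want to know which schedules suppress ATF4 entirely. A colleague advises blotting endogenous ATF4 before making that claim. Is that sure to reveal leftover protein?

Yes, a blot detects the ATF4 that remains in HEK293T cells given 200 nM ISRIB during this starvation. Without one, you can score a partial block as total, because the drug erases the weak luciferase induction while only lowering the protein. Checking your plate assay under ER stress would give no warning, as both signals are blocked there.

What has yet to be shown is that blotting outperforms the reporter in matched samples. The known mismatch concerns protein at five hours and luciferase at seven. Each might be right for its own time or cells, or the reporter's limited range might mask a remnant. Your dosing schedules also need their own measurements, so do this:

1. For each schedule you want to call fully suppressive, prepare reporter cells that are fed, starved or given 2 µg/ml tunicamycin. Run each condition with and without 200 nM ISRIB, in triplicate, with enough cells for a Western.
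2. At your seven-hour endpoint, quantify luciferase and endogenous ATF4 side by side.
3. Verify that ISRIB added along with tunicamycin blocks both responses. This tells you the compound is working, even if the starved lanes retain a band.
4. Verify that starvation alone lifts each signal far enough above the fed level, relative to replicate scatter, to separate incomplete from complete inhibition.
5. Compare how strongly ISRIB inhibits the two signals under starvation. A gap shows that the reporter cannot stand in for the protein, without telling you why.

If your conclusion will concern ordinary HEK293T cells, blot those at the same endpoint too.

Where the controls pass and the readouts agree, let the plate reader take over for that cell line, dose and timing alone. Everywhere else, score the schedule from the blot.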